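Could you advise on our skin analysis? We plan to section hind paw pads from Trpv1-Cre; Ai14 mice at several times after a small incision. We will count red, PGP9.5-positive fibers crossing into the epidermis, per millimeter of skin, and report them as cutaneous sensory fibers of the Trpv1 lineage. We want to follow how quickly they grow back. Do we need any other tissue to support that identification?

No, your skin sections are enough. This driver does label some proprioceptors serving back muscles, which matters when someone interprets labeled boutons on motor neurons or claims that an ablation spares all proprioceptors. You are counting fibers that enter the epidermis, and proprioceptors do not innervate it. They cannot contribute to your measurement, so back muscle and spinal cord checks would add nothing. Use a consistent rule for basement membrane crossings, score blind to time point, and average sections within each mouse. Go ahead and report them as cutaneous sensory fibers.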